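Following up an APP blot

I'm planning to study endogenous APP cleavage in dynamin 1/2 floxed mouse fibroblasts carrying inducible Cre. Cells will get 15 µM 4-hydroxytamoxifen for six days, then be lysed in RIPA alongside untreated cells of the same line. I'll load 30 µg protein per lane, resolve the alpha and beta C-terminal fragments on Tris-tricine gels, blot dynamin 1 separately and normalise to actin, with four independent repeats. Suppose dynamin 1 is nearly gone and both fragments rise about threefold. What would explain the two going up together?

Let's draw the pathway first. Alpha- and beta-secretase compete for APP, and their fragments are removed by gamma-secretase and lysosomes. If we only blocked endocytosis, we would expect more surface APP, more alpha fragment and probably less beta fragment. When both rise equally, we should look for more APP or, more likely, slower clearance. Dynamin loss could slow clearance by keeping fragments away from endosomes and lysosomes, although we would need a dynamin 2 blot, since that isoform can sustain endocytosis in fibroblasts by itself.

Now let's ask what else differs between our lanes. One culture has spent six days in 15 µM 4-hydroxytamoxifen, and the other has seen none. Using the same line and normalising to actin cannot cancel that. The drug is a lipophilic weak base that accumulates in acidic compartments, and at around 10 µM this class of compound disturbs lysosomal acidity, lipid handling and autophagic turnover. Our dose is roughly fifteen times what Cre induction usually needs, with no washout before lysis. Both fragments normally turn over quickly, and cutting their clearance to a third would triple them. That is well within what lysosomal impairment can do, so the drug could account for the entire result.

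So the likeliest explanation is reduced clearance of both fragments, and it may well come from the 4-hydroxytamoxifen itself. We cannot assign it to dynamin from this comparison. We should give the identical treatment to fibroblasts that cannot delete dynamin, ideally Cre-positive cells without floxed alleles, alongside vehicle controls. We should also induce with about 1 µM, allow several drug-free days, and blot both dynamins, full-length APP and LC3-II or p62. If the fragments rise in the non-deleting cells, we have a treatment effect. If they rise only after deletion and stay high after washout, with full-length APP steady, we can argue that dynamin loss alters their turnover.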